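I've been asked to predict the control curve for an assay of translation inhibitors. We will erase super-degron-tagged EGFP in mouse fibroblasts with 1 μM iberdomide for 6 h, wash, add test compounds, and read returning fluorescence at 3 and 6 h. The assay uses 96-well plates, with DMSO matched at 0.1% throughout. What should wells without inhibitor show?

Solvent effects come to mind first, but DMSO is low and equal everywhere, so it won't explain differences between wells. What bothers me is that we use one drug to reset the system and then treat it as gone. A reset driven far past saturation may extend into the measurement, conceivably because a little retained drug is still plenty.

I would otherwise have drawn a steady climb. The known behaviour of this reporter after 0.1–1 μM, whatever its cause, is a rise at 3 h and a fall by 6 h. That is my prediction for the plan as written. Our uninhibited wells would lose signal, narrowing the assay's range and hiding weak inhibitors. An extra wash at 2 h reportedly won't rescue them.

To get a usable control I need to change the erasing dose. I'll propose 10 nM for 6 h, which acts nearly as rapidly and leaves about 15%, against somewhat under 10%. Controls should then reach around 70% of baseline at 3 h and stay near that through 24 h. Before adding any test compounds, I'll confirm this at 0, 3, 6 and 24 h against identically washed vehicle wells.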